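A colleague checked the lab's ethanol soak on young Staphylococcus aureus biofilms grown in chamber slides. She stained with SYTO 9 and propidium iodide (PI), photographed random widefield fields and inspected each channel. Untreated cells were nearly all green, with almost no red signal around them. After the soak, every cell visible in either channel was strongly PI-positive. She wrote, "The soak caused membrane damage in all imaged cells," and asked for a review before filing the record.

Her conclusion is sound as written.

This stain can understate damage when a treated sample contains green, PI-negative cells. Some may have lost their nucleic acids while holding SYTO 9 at the perimeter, where PI fails to displace it. In widefield pictures those rings pass as live, so green gives only a ceiling on survival and red a floor on damage. Labs have had mixed results on this, and anyone with such cells should check them at higher resolution.

Here, every treated cell was PI-positive. No cell was scored as live, so none could have been wrongly scored that way. A green rim on a red cell would not change its category. The nearly red-free untreated sample also argues against widespread extracellular staining.

She should calculate PI-positive cells divided by all counted cells as usual, record the numbers of cells and fields, and file the result with the control images. Finer imaging is unnecessary. A claim of sterility would require culture, but she has claimed only membrane damage.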